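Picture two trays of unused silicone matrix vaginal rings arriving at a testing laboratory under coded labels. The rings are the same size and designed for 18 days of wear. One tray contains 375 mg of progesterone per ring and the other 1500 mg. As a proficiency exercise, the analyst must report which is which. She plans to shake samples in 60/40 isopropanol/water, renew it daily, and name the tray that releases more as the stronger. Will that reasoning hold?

Notice what she has to report: the identity of each tray. She is making no claim about the dose a woman receives.

That distinction matters with these products. Worn for about 18 days, the two strengths give up nearly equal quantities of progesterone. Anyone who turns their solvent results into a forecast of delivery will overrate the stronger ring.

Our analyst, however, needs only a measurement that responds to loading, and she has one. Progesterone dissolves readily in her mixture, and there the 1500 mg ring releases around three times as much as the 375 mg ring. The levelling off seen during wear does not appear in her flasks, which is why this test is useful in quality control.

So she proceeds as she would for any comparison. She gives both sets the same volume, temperature, shaking and sampling times, adds up the drug released, and compares the totals. Then she enters the higher tray as 1500 mg and the lower as 375 mg, and signs the report.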